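It is tempting to blame every missing yeast colony on the stress being tested. But Candida mutants lacking the sugar trehalose also die in the saline used to dilute them, probably by osmotic shock, which distorts their apparent resistance.

Cultured bone precursors mislead in another way. Simply replating them activates a stress signal for several hours, possibly through membrane tension, so that untreated cells look treated. Both assays partly measure their own preparation.

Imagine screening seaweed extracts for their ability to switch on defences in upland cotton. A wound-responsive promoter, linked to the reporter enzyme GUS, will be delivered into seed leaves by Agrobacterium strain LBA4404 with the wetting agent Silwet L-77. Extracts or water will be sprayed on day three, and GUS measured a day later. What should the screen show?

Here too, living cells are handled before testing, and may arrive already alarmed. Inoculation, like replating, should raise the water control, so useful extracts will probably look feeble. As with the yeast, dividing by the control need not cancel the distortion.

Limited evidence puts LBA4404's output in cotton seed leaves at about ten times that of strain GV3101 and four times that of EHA105. Nobody knows why, but it is the place to start when signal is short. Because both it and Silwet stimulate wound-responsive genes, this screen should use EHA105 with 0.01% Tween 20, checking residual stress against uninoculated seedlings with the marker gene GhWRKY40.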